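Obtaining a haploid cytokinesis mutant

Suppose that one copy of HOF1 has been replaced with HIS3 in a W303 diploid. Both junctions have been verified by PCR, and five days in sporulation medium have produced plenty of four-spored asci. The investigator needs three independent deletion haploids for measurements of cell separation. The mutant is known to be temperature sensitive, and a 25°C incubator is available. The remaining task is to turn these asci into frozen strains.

A temperature is permissive only on a particular medium. Although YPD is the customary dissection plate, W303 hof1Δ spores die on it at 25°C, even with extra adenine. Most form colonies at that same temperature on synthetic glucose medium.

Prepare plates with 6.7 g yeast nitrogen base containing ammonium sulfate, 20 g glucose and 20 g agar per litre, plus complete supplements that include adenine, uracil, leucine, tryptophan and histidine. Retaining histidine lets the wild-type sisters grow as controls. Digest the asci normally, place the spores directly on this agar, and incubate at 25°C or just below, initially for four to seven days. The mutants fail at 30°C even on these plates.

Score the marker on synthetic medium lacking histidine. Mutant colonies should be smaller than their sisters but almost as numerous. Choose three of typical size, because unusually vigorous ones may carry suppressors, then grow them in synthetic medium at 25°C and freeze them promptly.

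This unexplained effect is documented for one gene in one background. For other mutants, compare both media before choosing.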